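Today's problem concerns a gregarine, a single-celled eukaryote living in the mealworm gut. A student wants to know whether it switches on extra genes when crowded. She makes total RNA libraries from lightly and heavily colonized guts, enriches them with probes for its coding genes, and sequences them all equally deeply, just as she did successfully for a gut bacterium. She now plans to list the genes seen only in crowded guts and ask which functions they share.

That list could present undersampled genes as genes switched on by crowding. Her bacterium may have given 90% coding reads, but eukaryotic capture from total RNA can carry along a great deal of multimapping rRNA. She should expect only around 30% of gregarine-mapped reads to count when it is plentiful, and around 20% when it is rare. Light guts also yield fewer gregarine reads to begin with. So weak transcripts disappear from precisely one side of her comparison, and rescaling cannot bring them back.

What should she do? Findings vary from lab to lab, so she checks her lightest gut first. She maps against host and residents together and measures the coding and rRNA fractions, leaving multimappers in, since filtering them hides repeated rRNA loci.

If rRNA dominates, she should remake both groups with poly(A) selection ahead of capture, anticipating about half countable. Her depth is the counts she wants divided by the product of the target-mapped and coding fractions, plus a margin for duplicates. She compares gene lists once subsampling shows detection flattening in both groups.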